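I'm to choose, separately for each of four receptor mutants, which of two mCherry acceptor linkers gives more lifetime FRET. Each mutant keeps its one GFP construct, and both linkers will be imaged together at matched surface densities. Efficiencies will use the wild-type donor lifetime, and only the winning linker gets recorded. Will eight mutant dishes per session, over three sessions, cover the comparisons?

Unequal acceptor expression is the obvious worry, but the densities are matched.

I do pause at the borrowed constant, since an error in it will flow into everything calculated from it. Distant mutations can displace GFP's baseline by a FRET-sized amount, so comparing association between mutants would demand donor-only cells for each.

To spoil my choice, however, the error would have to reverse an ordering within one mutant. Both linkers share that mutant's donor, and both lifetimes get divided by the same number. The shorter lifetime wins whatever that number is. My efficiencies may be off, but I'm not reporting them.

I'll keep the eight dishes and three sessions, and pick for each mutant the linker that consistently gives the shorter amplitude-weighted lifetime.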